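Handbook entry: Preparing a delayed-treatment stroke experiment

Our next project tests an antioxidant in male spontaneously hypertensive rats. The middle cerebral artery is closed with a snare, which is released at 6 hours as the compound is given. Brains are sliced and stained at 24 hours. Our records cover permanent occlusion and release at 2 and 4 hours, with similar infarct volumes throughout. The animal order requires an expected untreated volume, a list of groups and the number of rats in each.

1. Plan for an untreated infarct about 1.5 times our permanent volume. Permanent occlusion is not a ceiling. Similar volumes at 2 and 4 hours mean that reflow has stopped rescuing tissue, but it can begin adding injury hours afterward. Leakage through a damaged blood-brain barrier is a possible, unproven cause.

2. Pilot the 6-hour release beside permanent occlusion. The estimate rests on limited evidence, and results differ among laboratories. Pilot any intermediate or later time too, since its volume cannot be read off our records.

3. Include permanent, 6-hour vehicle and 6-hour antioxidant groups, plus shams. Judge the compound against the reopened vehicle group. A drug that removed a third of the infarct could look useless beside permanent occlusion.

4. Allow 16 × (SD / difference)² + 1 rats per group, which gives about 80 percent power at a two-sided 5 percent level. Assume an SD of 40 to 45 mm³ until the pilot supplies one. An SD of 45 and a difference of 60 mm³ require 10 rats, before exclusions.

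5. Watch blood return at release, because a vessel that stays shut amounts to a permanent occlusion. Collect all brains 24 hours after occlusion onset so that lesions are equally old.

6. Match anesthesia and feeding, and check glucose before release. It rises when fasted rats eat between operations.

7. Sum (contralateral hemisphere area − surviving ipsilateral area) × slice thickness to limit distortion by edema. Do not expect this to erase the excess. Report swelling separately as the contralateral to ipsilateral hemisphere ratio, which edema pushes below 1.

8. If reopened rats have larger infarcts, look for increased swelling and undamaged shams before faulting the surgeon. If they match the permanent group, verify reopening.

9. Limit conclusions to hypertensive males at 24 hours. Residual edema may contribute, and greater lasting tissue loss is not established.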